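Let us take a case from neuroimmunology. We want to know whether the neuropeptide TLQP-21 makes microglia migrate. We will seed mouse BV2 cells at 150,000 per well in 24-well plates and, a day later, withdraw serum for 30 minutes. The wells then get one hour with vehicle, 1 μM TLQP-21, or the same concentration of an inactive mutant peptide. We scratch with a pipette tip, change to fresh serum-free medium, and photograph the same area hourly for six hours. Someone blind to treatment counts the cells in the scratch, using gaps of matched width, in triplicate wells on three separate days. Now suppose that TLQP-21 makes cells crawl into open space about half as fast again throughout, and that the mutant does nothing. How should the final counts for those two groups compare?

We would expect more cells in the scratch after TLQP-21. With matched gaps and similar cell densities at their edges, the number entering should scale roughly with how fast cells advance. Moving half as fast again should therefore give about one and a half times the count, provided the gap stays open. Cells crawling at very roughly 10 to 20 μm an hour are unlikely to fill a scratch several hundred micrometres wide in six hours.

We might wonder whether division or survival could distort this, since a count cannot tell us how a cell came to be there. However, only about seven hours pass between adding peptide and the last photograph. BV2 cells take roughly a day to double in serum, so even full-speed growth would add only about a fifth, and without serum we expect less. Only the difference in growth between groups would affect the ratio, and that should be smaller still after a one-hour treatment. For survival to matter, a large fraction of one group would have to die, which is unlikely over so few hours of serum withdrawal shared by all wells.

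The straightforward expectation holds. We should count roughly 50% more cells in the scratch with TLQP-21 than with the mutant, for example 60 against 40, with the mutant matching vehicle, and that difference reflects migration.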